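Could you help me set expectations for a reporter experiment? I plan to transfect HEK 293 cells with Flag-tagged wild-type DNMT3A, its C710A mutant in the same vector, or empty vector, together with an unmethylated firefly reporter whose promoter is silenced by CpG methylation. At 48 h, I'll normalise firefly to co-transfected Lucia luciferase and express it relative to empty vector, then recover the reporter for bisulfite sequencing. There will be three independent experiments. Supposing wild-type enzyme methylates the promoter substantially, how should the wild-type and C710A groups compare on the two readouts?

Wild-type DNMT3A should give substantial promoter methylation and a normalised firefly signal clearly below empty vector. C710A should leave methylation near the empty-vector background and give a higher signal than wild type, probably close to the empty-vector value of 1.

Cysteine 710 is the catalytic nucleophile that attacks the cytosine ring to allow methyl transfer, so replacing it with alanine essentially abolishes activity. Your reporter starts unmethylated and is silenced by methylation, which means the active enzyme should switch it down while the mutant leaves it largely on. DNMT3A can also recruit repressors without catalysis, so a modest dip with C710A would still fit.

Could unequal expression or cell growth produce the difference instead? Both proteins come from the same vector and differ by one residue, making a large expression gap unlikely, and even severalfold more of an inactive enzyme would not methylate the promoter appreciably. Growth differences over 48 h should be modest, and because they affect firefly and Lucia together, the ratio largely cancels them. Bisulfite sequencing measures the fraction of methylated CpGs on the recovered reporter, which does not depend on how many cells you harvest. Neither effect is likely to alter the comparison.

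The exact fold repression will depend on how many reporter copies become methylated and how early, but across your three experiments, expect high methylation with low firefly for wild type, and low methylation with largely preserved firefly for C710A.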